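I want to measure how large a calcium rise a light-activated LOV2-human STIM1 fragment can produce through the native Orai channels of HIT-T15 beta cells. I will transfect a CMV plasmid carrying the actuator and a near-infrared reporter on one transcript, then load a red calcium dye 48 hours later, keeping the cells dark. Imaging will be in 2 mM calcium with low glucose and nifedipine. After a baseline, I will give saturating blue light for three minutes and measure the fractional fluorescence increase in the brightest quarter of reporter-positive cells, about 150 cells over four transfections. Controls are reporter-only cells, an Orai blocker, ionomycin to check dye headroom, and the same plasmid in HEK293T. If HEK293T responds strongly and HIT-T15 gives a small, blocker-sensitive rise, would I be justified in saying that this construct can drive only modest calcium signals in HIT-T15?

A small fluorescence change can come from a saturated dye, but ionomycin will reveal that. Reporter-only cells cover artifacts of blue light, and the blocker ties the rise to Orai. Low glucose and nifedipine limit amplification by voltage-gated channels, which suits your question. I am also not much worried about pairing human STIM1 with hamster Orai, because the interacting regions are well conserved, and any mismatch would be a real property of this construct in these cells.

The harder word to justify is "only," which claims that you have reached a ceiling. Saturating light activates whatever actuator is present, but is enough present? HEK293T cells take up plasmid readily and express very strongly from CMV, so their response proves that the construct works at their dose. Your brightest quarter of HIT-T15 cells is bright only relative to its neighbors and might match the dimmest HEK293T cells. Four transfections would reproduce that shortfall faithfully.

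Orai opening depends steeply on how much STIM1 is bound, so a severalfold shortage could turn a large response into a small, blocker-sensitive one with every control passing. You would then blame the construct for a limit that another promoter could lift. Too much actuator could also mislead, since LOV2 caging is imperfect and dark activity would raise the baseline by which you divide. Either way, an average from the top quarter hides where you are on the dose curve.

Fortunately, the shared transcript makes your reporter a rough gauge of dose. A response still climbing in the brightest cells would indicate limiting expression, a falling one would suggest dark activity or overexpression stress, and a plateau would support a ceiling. The falling curve would do your design the most harm, because you would have measured the weakest responders and thrown away the best. Reasoning only shows that this is possible. It took experiments in HIT-T15 to find that dim cells are capable of larger responses than bright ones when the actuator relies on native Orai, even though nearly all expressing HEK293T cells respond. The cause is unsettled and the evidence is limited, so you will need to find the steepness in your own cells.

I would therefore not accept the claim from the brightest quarter. Analyze every reporter-positive cell, including barely positive cells and nonresponders, and plot response against brightness, using the same reporter settings in both lines so that a shortage of actuator would also show. Plot resting dye fluorescence against brightness too, as a rough check on whether a raised baseline is shrinking the fractional increase.

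If dim cells respond more, report their response as what the construct can achieve, and use lower expression from then on. Call the signals modest only if they stay small across the whole range and are no longer climbing at the top.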